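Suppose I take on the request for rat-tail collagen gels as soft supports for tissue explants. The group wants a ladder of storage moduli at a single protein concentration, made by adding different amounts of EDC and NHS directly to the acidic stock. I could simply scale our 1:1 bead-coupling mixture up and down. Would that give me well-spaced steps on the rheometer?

I wouldn't count on it. Whatever the mechanism, tilapia collagen set from acid gives a more limited, less even ladder at NHS:EDC of 1 or 0.5 than at 0.1, and that is enough to choose my starting point. At 0.1 and 0.3 wt%, it runs from around 150 to 1,500 Pa. Rat collagen could prefer another ratio, which I'll explore if my steps bunch up. I'll cast triplicates at 22, 50 and 100 mM final EDC with one-tenth as much NHS, and choose the explant doses from their moduli.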